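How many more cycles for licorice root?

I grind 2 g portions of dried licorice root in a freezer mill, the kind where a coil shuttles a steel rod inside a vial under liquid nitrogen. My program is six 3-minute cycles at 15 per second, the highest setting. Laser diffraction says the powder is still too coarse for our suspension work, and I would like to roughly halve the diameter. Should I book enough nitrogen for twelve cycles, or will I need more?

What stands out is that you are running a magnetically driven rod at its highest rate. These mills can grind best in the middle of their range, with the top setting giving roughly double the diameter. Size can then stall however many cycles you add, and very long runs may even coarsen the powder. The field may reverse before the rod finishes its stroke, although that is unproven.

Spend the nitrogen on four fresh 2 g portions at 8, 10, 12 and 15 per second. Precool each for 5 minutes, then run four 3-minute cycles separated by 1-minute cooling pauses. Look for the lowest D[3,2] = 1/Σ(vᵢ/dᵢ), with vᵢ the volume fraction at diameter dᵢ, and check the coarse tail using D90.

Only then try cycle lengths from 1 to 5 minutes at the winning rate, keeping the shortest beyond which size stops improving. Support for any particular optimum is thin, so verify yours and the settings beside it on new portions. Recheck if you switch root, mass or vial.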